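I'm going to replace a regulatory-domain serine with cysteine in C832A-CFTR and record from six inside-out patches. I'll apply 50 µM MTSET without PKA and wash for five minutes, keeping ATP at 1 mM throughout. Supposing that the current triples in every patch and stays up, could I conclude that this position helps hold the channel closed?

Most people would ask about lingering free reagent, but your long wash covers that. What remains is that all six patches share a background that you assume contributes nothing. Anything a stock brings with it repeats as faithfully as a real effect. A control fly stock can die early in cohort after cohort, probably from an unnoticed virus, making an ordinary mutant seem long-lived.

Your stock is C832A, and any response of its own would make an irrelevant position look like a brake.

So no, you couldn't. MTSET can roughly triple that parent's current even through washout, probably by modifying native cysteines, and stimulates it nearly as much after PKA. Responsive sites can rise twelvefold or more. Don't seek confirmation with MTSES, which at 50 µM can suppress the parent severely and for good.

Not every lab sees the same thing, so put C832A through your exact protocol, and finish both constructs with 75 nM PKA. Report each MTSET current as a fraction of that plateau too, and claim a responsive site only if its fold rise is significantly above the parent's.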